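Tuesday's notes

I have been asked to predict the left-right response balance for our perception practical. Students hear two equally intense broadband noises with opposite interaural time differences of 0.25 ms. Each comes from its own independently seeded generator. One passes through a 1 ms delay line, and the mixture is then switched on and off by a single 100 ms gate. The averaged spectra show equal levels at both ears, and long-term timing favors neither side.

The generators have independent seeds, so neither noise is a copy of the other. With a delayed copy, I would check whether interference produced consistent level differences, favoring the lag, or alternating ones, letting the lead win, plausibly through timing during envelope rises.

Here there is no stable interference pattern, and rises favor neither source. The shared gate also removes any onset advantage. I can use the averaged measurements as usual. I will predict roughly balanced left and right responses, although the sound may seem broad.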